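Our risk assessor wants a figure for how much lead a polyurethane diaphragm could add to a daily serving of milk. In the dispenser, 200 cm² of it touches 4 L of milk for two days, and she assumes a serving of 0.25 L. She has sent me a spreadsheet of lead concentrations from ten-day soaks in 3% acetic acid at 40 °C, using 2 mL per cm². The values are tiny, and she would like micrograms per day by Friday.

Low lead release into acid does not put a ceiling on what an elastomer releases elsewhere. With 50% ethanol, the conventional milk simulant, the figure can be lower, or it can be more than a hundred times higher. Any intake I calculate from this spreadsheet would inherit that uncertainty in full.

So Friday is too soon. I'll request replicate soaks of unused diaphragm in each liquid, at the same ratio and temperature, for the whole ten days, with separate blanks. Whichever lead concentration is greater becomes my input, C, in μg/L. I can't borrow a multiplier from another polyurethane, because the behaviour depends on the formulation.

The arithmetic is then easy. The test has 500 cm² per litre and the dispenser has 50, so the estimated concentration in use is C × 50 ÷ 500. Multiplying by 0.25 L gives 0.025 × C micrograms per day.

I'll label that a simulant-based estimate, since it is unclear how faithfully ethanol represents milk for these materials. If it would change her decision, we should measure exposed milk itself.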